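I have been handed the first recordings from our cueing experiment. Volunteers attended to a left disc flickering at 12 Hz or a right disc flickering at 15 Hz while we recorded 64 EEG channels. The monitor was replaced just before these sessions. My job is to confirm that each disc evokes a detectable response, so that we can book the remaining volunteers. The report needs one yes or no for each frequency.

Can I simply use the strongest electrodes? That would be risky if I were comparing attended with unattended trials. Attention effects can lie ipsilateral to a stimulus whose response peaks contralaterally, which calls for a cluster-based permutation test across the scalp. But I only have to show that the responses exist, and peak electrodes suit that purpose. I will pool the conditions, take the strongest posterior electrodes opposite each disc, and check that the spectrum of the averaged trials has a narrow peak at its frequency, clearly above neighbouring bins.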